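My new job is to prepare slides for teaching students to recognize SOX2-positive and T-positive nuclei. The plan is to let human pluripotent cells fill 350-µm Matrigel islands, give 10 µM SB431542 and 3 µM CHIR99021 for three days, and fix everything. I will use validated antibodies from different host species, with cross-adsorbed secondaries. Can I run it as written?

Cross-reaction is the obvious worry in a double stain, but the separate hosts and cross-adsorbed secondaries deal with that.

What makes me pause is that success will be judged by markers alone. Markers mislead when they stand in for some further achievement that can fail without changing them. With these drugs, that achievement is a central protrusion. Filled islands mostly make domes while still showing a SOX2 center and T edge, which is why organoid makers start between about half coverage and confluence.

But is anything further being asked of my colonies? Every one will be fixed, and the students need only stained nuclei of both kinds. The markers are themselves the product, so there is no later outcome for them to exaggerate. Dense colonies usually provide both populations, and a dome will serve. I will let the islands fill and follow the plan unchanged.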